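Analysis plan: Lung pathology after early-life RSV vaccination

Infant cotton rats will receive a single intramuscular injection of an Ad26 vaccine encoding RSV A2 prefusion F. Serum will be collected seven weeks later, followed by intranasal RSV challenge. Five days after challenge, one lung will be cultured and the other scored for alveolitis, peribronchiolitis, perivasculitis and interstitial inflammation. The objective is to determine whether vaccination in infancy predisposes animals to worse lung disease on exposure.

Before fixing the main study, we will run a pilot to find conditions that leave culturable lung virus in seropositive animals, the group considered most informative about enhanced disease. In older cotton rats given this vaccine, A2 challenge almost never does so. A tenfold increase in inoculum adds hardly any such animals and tends to raise alveolitis in controls as well as vaccinees. A borderline vaccine dose with RSV B Wash 18537 does produce them, but that has not been established for infants.

**Pilot.** Using one vaccine lot, we will identify a dose that seroconverts most but not all pups, starting at 2×10⁵ particles and trying 6×10⁵ if too few respond. After week 7 serology, animals will be randomized within litter to 10⁵ pfu of A2 or B Wash. Mock-vaccinated animals will confirm that each stock infects. Lungs will undergo plaque assay on day 5.

**Sample size.** The number vaccinated will equal the required number of seropositive infected animals divided by their pilot fraction. The yield in older animals, about half at the lower dose and a fifth at the higher, will serve only for provisional budgeting.

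**Comparisons.** A blinded pathologist will score every lung. Seronegative infected, seropositive infected and seropositive protected animals will each be compared with mock-vaccinated, previously infected and formalin-inactivated RSV controls, accounting for litter. The main study will also span higher vaccine doses, since enhancement has been reported in lungs without culturable virus.

**Decision rule.** If A2 frequently breaks through in seropositive pilot animals, we will retain it. If neither strain does, we will revisit the vaccine dose before proceeding. If only B Wash does, we will adopt it at 10⁵ pfu and enroll according to the observed fraction.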